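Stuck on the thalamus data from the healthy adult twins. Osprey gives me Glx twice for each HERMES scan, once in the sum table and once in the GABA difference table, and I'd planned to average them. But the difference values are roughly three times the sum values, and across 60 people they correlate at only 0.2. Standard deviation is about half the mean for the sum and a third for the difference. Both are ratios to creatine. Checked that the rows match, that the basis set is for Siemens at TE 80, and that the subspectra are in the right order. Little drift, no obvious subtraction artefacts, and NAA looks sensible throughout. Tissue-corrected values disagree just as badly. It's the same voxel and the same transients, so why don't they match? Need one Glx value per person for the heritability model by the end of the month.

Don't average them. The two fits measure Glx differently and can disagree this much with nothing wrong in your processing. In the sum, Glx is a weak multiplet at TE 80 that probably trades off against the baseline and overlapping signals, especially with the broad lines of the thalamus. The difference isolates the co-edited part, which is cleaner but depends on editing efficiency.

Neither reliably ranks people as short-TE PRESS does, so use short-TE spectra from that voxel if you have them. Otherwise, I'd provisionally use the difference Glx and label it exploratory. In adults the sum tends to read lower and scatter more, but this doesn't hold for every setup, so run the reliability check below.

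A 50% spread is far beyond plausible biology in healthy adults, although 33% is also high, and two noisy measures will correlate poorly. In the sum fits, look for near-zero Glu or Gln estimates and a baseline rising under 2.1 to 2.5 ppm. If you find them, increase the knot spacing from 0.4 to about 1 ppm and refit everyone.

Scaling may also contribute to the threefold gap, through the simulated editing pulses or the normalisation of sum and difference relative to creatine. Check that the basis matches your editing pulses as well as TE. Rescaling cannot repair the correlation or alter heritability, though, and tissue correction can't help because it treats both alike.

To decide, split each scan into odd and even complete four-step cycles, process the halves separately, and calculate an ICC for each Glx measure. Estimate full-scan reliability as 2r/(1+r), where r is that ICC. Take the more reliable measure, ideally above 0.7, as long as it doesn't strongly track linewidth or frequency offset. Both halves share any fitting bias, so passing doesn't establish accuracy. This should take a day or two. Make the choice before seeing the twin correlations.

Then model that measure with age, sex, grey matter fraction and linewidth as covariates, and report the other as a sensitivity analysis. Random measurement error goes into the unique environment term, so low heritability may say little about the biology.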